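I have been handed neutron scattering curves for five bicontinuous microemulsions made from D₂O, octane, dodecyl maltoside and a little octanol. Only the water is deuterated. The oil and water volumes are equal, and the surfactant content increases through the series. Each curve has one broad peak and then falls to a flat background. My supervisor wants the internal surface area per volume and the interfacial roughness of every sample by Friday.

These curves arise because neutrons see D₂O against everything hydrogenous. The standard tail model, I = Kq⁻⁴exp(−q²t²), treats that boundary as one step blurred by a roughness t. My bulky, hydrated maltose heads probably form a third scattering level, whose film-like q⁻² signal offsets the damping. I could get a beautiful fit with t too low and the specific area S/V too high. That explanation is untested and would need contrast variation, but I can check for the symptoms.

1. I will fit each peak separately with the Teubner–Strey model for the period d and correlation length ξ. These are my safest numbers, although strong multiple scattering can lower ξ.

2. I will constrain the incoherent background independently, since a floating one can swallow excess signal, then subtract it and fit K and t provisionally.

3. The deciding plot is q⁴exp(q²t²)I against q, which must level off beyond the peak. If a shoulder or rise survives reasonable changes in background and t, the model has failed, and I must not trim the window to hide it.

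4. I will integrate Q = ∫q²I dq identically for all five and calculate S/V = πφ(1−φ)K/Q. Here φ, the oil fraction of oil plus water, is 0.5.

5. My other key test is a = (d/2)(S/V)/[φ(1−φ)]. Bicontinuous geometry gives about 6–7, so 8 or more suggests an inflated area. Agreement with K/(2πΔρ²), where Δρ is the contrast, would not reassure me, because it uses the same K.

6. I will plot log d against log S/V, expecting a slope of −1 and leaving pronounced shoulders out of the fit.

Friday's table will lead with d and ξ. Samples with a plateau get S/V and t labelled as apparent, with a warning that small t does not mean a sharp interface. For the others I will withhold both and offer S/V ≈ 14φ(1−φ)/d as a model-dependent estimate.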